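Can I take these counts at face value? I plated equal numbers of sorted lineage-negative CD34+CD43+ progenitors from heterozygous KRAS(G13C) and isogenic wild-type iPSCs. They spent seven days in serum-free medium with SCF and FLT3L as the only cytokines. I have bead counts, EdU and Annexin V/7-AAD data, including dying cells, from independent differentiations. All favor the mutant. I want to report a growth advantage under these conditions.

Data like yours arise when one population enters S phase more often and loses fewer cells, leaving more viable progeny from the same input. Mutant RAS plausibly achieves this by compensating for weak cytokine stimulation.

Interpretation gets harder in cultures containing IL-3, where these mutants can yield fewer cells than wild type even while their survivors express more BCL-xL. Your cells received only SCF and FLT3L, so that complication is absent. You also measured death directly, and the ordinary reading stands.

Calculate each well's yield as viable events × beads added / bead events. Average technical replicates, then take the mutant-to-wild-type ratio within each differentiation. Report the mean log ratio and its confidence interval, converted back to a fold difference, beside the EdU and death results.

Results with such cells vary among laboratories, so plot each differentiation to check that no single run drives your estimate. Then state that the mutant progenitors expand better than their controls in serum-free SCF plus FLT3L. That claim needs no additional culture arms.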